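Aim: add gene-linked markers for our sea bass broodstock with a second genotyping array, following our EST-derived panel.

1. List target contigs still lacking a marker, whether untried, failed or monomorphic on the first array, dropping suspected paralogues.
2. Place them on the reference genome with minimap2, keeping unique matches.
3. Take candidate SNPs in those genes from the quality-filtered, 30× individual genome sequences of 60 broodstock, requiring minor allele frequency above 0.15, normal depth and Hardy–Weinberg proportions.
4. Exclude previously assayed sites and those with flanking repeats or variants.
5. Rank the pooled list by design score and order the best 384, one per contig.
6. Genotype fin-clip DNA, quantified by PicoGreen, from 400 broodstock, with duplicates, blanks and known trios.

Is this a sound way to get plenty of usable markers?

Returning to contigs that failed once makes me wonder whether the second array will concentrate the first array's problems. EST-derived assays often fail because the apparent SNP was a sequencing error, a probe crossed an unseen intron, or paralogues were merged. Picking again from the same evidence would probably lower the yield. Here, however, the candidates come from fresh genomic evidence in the broodstock, old sites are excluded, and unique placement, depth and flanking sequence are checked. Those causes of failure should mostly not carry over.

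Is the discovery sample large enough? Sixty fish provide 120 chromosomes, so a frequency above 0.15 means more than 18 copies of the minor allele, with roughly fifteen reads per allele in each heterozygote. Sequencing error is very unlikely to imitate that. Sampling uncertainty near the threshold is roughly 0.03, somewhat more with relatives, so these sites should remain polymorphic among 400 fish from the same stock.

I also wonder whether candidates could run out. At a rough density of one common SNP per several hundred bases, a ten-kilobase gene offers a few dozen. Even losing most to the filters should leave a choice in most genes. The number of eligible contigs is not stated, but any shortfall below 384 will be obvious before ordering. Ranking by design score could favour invariant sequence if polymorphism were uncertain, but every candidate has already passed the frequency filter. Taking one per contig prevents a few easy targets from filling the array.

The Hardy–Weinberg filter might discard some good sites in a structured stock, which is affordable with this surplus. Residual null alleles and poor clusters should largely show up in the trios and duplicates.

I would go ahead as planned. At a rough conversion rate of 80 to 90 percent, a full array would provide about 305 to 345 usable markers. I am fairly confident that the remaining risk is ordinary assay attrition.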